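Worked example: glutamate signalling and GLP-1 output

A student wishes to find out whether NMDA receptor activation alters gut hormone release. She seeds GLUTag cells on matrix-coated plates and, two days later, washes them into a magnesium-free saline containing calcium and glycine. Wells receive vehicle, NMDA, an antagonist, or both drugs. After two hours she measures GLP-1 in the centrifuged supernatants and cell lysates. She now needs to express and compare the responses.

Rejecting these measurements because of the buffer would discard a sound experiment. Magnesium omission is a concern for established primary crypt cultures, which can detach rapidly even when calcium is supplied. Lost crypts reduce the lysate and make fractional release look larger. That warning, although based on limited observation, justifies retaining Mg²⁺ for crypts until a pilot supports using less.

These wells contain GLUTag cells, which keep normal viability and basal secretion without Mg²⁺. Leaving it out is the appropriate way to relieve the receptor's block at resting potential, and no magnesium titration is needed.

The student therefore proceeds conventionally. She multiplies each concentration by its sample volume, then calculates percentage secretion as 100 × supernatant amount / (supernatant amount + lysate amount). She averages replicate wells and compares treatments across independent experiments, setting each drug against vehicle and the combination against NMDA alone. Her tests are two-sided, because receptor blockade need not lower release. With the routine checks of cell appearance and total hormone, she can read the differences as changes in secretion.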